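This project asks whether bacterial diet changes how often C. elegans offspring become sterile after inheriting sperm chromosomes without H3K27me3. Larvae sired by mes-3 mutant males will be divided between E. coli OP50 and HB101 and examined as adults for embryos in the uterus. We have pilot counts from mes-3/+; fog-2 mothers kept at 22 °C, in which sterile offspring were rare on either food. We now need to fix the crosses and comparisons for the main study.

**Baseline.** We will not interpret the pilot as evidence about diet or zygotic compensation. The sterility we hope to modify reportedly depends on mothers carrying both mes-3/+ and homozygous fem-2(ts), so using fog-2 may have removed it. In the sensitized background, even heterozygous offspring should be mostly sterile.

**Animals.** Both parents will come from mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained on OP50 at 15 °C. We will transfer L4 hermaphrodites to 24 °C, select their feminized GFP-positive daughters as mothers, and verify that these yield no progeny unmated. Fathers will be raised at 15 °C. First-generation GFP-negative homozygotes will provide unmarked sperm, and their heterozygous brothers will provide marked sperm. Mating and all offspring development will take place at 15 °C, with each brood split between diets.

**Outcome.** In at least three independent experiments, we will divide sterile adult hermaphrodites by all adult hermaphrodites scored. The sperm effect is this fraction for unmarked sperm minus the fraction for marked sperm, calculated separately for each diet and offspring genotype. The diet effect is the sperm effect on HB101 minus that on OP50.

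**Decision rule.** We will interpret diet only if the OP50 groups show high sterility with unmarked sperm and low sterility with marked sperm. If they do not, we will check maternal genotype and incubator records first.

**Design changes.** Any return to the pilot design will include the fem-2 cross as a concurrent positive control. Feminizing mutation and rearing temperature will be varied separately, with the mothers' temperature history held constant. We will not presume that warmer rearing increases sterility.

**Limits.** The maternal requirement is unexplained and was reported without comparative data, and 15 °C is known to work without being proven necessary. Every conclusion will name the maternal genotype and temperatures, and none will extend to wild-type worms or other marks.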